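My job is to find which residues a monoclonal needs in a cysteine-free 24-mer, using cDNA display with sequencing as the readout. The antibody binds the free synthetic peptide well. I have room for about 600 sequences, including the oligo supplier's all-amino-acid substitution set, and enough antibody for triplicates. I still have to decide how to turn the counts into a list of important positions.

I needn't fear that the epitope requires a folded protein, because the free peptide binds.

The awkward part is that every substitution does two things: it removes one side chain and supplies another. If the newcomer affects recovery in its own right, the signal can fall at a position that the binding partner never touches.

Were I to score each position by its worst variant, one troublesome amino acid could make the entire 24-mer look important. My map would be too broad.

Cysteine is the one to watch. In PepSeq, a lone cysteine tends to reduce enrichment even in distant flanks, despite the hope that dimers would bind better. Disulfides might explain this, but that hasn't been tested. Other flanking changes push scores substantially in both directions. I can only suspect the same of cDNA display.

So I'll locate the epitope by constant-length trimming, and run all 19 substitutions per position alongside the parent and nonbinders. Grouping flanking variants by incoming residue should reveal any general cysteine loss, which I'll estimate as the median ratio to the parent. I'll call a position critical only if most replacements abolish binding and it falls inside the trimmed epitope, never on cysteine alone.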